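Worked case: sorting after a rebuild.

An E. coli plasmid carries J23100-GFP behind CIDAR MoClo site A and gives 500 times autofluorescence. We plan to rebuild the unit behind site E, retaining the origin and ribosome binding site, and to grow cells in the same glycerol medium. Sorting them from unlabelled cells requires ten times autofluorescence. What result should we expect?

A change in copy number is the obvious concern, but the origin stays the same.

The move does place new bases beside a minimal element, and proteins that reach beyond an element can respond to its flanks. Probably for this reason, J23100 loses about 12.5-fold when its four-base scar changes from A to E. That defeats a sort when the starting signal has little room to fall.

This signal has plenty. For a brightness B and an f-fold drop, expect 1 + (B - 1)/f times autofluorescence. Here that is 1 + 499/12.5, or about 41, which is four times the requirement. The cells should be dimmer but easily separated. Build with the ordinary E junction, without a spacer or screen, and sort as usual.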